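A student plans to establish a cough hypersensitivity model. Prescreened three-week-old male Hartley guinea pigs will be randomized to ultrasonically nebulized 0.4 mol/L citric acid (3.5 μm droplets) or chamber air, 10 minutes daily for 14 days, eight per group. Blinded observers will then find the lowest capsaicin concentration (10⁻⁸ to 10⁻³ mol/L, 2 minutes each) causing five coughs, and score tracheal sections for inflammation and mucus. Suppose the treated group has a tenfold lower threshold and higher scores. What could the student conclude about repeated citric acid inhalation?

Let's follow what reaches the airway. Both groups get handling and chamber time, but only one breathes droplets, so could the mist itself be responsible? Ultrasonically nebulized pure water can provoke coughing, largely because it is hypotonic and lacks chloride. Our solution also lacks chloride if made in water, but it is roughly 420 mOsm/L, only mildly hypertonic, with a pH near 1.8. For the mist to explain the result, ten minutes a day of wetting and mild ionic disturbance would have to produce both tissue inflammation and a tenfold threshold shift. That is unlikely beside such a strong acid load. Citrate also binds calcium, and repeated coughing stresses the epithelium, but both belong to the effects of inhaling citric acid.

Then we have the capsaicin, which usually needs ethanol and a surfactant. These can irritate at the top concentrations, and ascending doses can desensitize. However, both groups get the same series, and the treated animals reach their endpoint with less capsaicin and no more solvent. Desensitization could affect the size of the gap, but would hardly create it.

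We can therefore conclude that repeated inhalation of this citric acid aerosol produces capsaicin cough hypersensitivity, with tracheal inflammation and increased mucus, in young male guinea pigs. The tenfold figure is only as precise as the concentration steps allow. A nebulized saline group would formally exclude a mist contribution, though it is unlikely to change the conclusion. Whether the inflammation causes the hypersensitivity, and how long either lasts, remain separate questions.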